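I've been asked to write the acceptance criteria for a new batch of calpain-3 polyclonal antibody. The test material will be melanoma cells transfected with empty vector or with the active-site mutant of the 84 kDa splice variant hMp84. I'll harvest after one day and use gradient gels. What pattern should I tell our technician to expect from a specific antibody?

My first impulse is to write "one band", but that treats a protein that can't cut as a protein that can't be cut. Losing catalysis leaves the target sites in place, and whether they get used depends on the isoform and on the enzymes around it.

Here the host cells probably supply proteases that cleave the mutant. A good antibody would detect the pieces, and my one-band rule would fail it for cross-reactivity.

The mutation takes away self-cleavage and nothing more. Unlike muscle calpain-3, hMp84 in melanoma cells looks much the same with or without it, with substantial full-length protein and several fragments, even though essentially only the wild type damages the cells. So I'll tell the technician to expect a clear 84 kDa band and smaller ones, probably including a prominent band near 60 kDa. The evidence comes from a single antibody, so I won't demand an exact pattern. I'll have the old batch run alongside, with a parallel sample lysed straight into denaturing buffer to exclude breakdown during extraction. Smaller bands that appear with the construct, and are missing from the empty vector lane, won't count against the new batch.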